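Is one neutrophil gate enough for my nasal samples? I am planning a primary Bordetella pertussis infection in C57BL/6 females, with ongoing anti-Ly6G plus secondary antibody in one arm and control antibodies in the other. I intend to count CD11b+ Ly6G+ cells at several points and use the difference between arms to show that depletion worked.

Best answer: A quick total could have you declaring neutrophils gone while one kind is still there. With this treatment and infection, Siglec-F− neutrophils in the nose drop less dependably than Siglec-F+ neutrophils. The cause is an open question, and not every lab gets the same result, so test it in your setup. Add surface Siglec-F, and detect Ly6G intracellularly, because your injected antibody blocks it on the surface. Then count the two populations separately against controls harvested alongside them. Claim depletion only for a population whose own count supports it.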